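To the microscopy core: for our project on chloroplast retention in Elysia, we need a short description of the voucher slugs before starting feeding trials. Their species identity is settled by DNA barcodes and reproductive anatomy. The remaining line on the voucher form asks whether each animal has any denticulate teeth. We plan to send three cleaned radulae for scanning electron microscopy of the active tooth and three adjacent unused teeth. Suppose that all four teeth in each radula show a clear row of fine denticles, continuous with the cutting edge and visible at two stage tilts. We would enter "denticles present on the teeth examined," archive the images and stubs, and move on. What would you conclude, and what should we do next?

Let's start from the words going on the form and see what could make them false. For you to write that denticles are present, a tooth has to carry them, they have to survive cleaning, and the microscope has to show them faithfully. So could any of those steps put denticles on a smooth tooth?

Dried tissue or lumpy coating can decorate an edge, but it would hardly form a clear row continuous with that edge on all twelve teeth. Charging or an overlapping tooth might mimic serration from one direction, yet your rows persist at two tilts. Chipping during feeding could roughen the active tooth, though it cannot explain the three unused neighbors. Harsh cleaning is the one insult they all share, and I would expect it to erase fine structure or leave irregular damage, which is not what you describe.

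Then there is the question of whether four teeth can speak for an animal. I know that tooth form can vary with age and diet in some sacoglossans, so older teeth, or those made during your trials, might look different. That would matter if you were reporting absence, claiming that every tooth is denticulate, or identifying the species from this character. But the form asks whether each animal has any denticulate teeth, which one convincing tooth answers, and identity is already settled independently. Examining the rest of the ribbon could not undo a positive observation. Your wording also makes no claim about feeding performance or chloroplast retention, so the trials do not depend on stretching it.

None of these alternatives holds up, and I would be very confident that each of the three slugs has denticulate teeth. Enter "denticles present on the teeth examined," archive the images and stubs as planned, and begin the feeding trials.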